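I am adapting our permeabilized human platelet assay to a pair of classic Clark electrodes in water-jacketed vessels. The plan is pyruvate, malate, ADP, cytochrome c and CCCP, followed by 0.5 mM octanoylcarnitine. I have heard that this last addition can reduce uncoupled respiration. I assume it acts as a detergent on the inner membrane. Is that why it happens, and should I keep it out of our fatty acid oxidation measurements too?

The cause has not been established, so I would not describe it as a detergent effect. Drift in uncoupled respiration could be part of it. What is known is that flux can fall after this addition in uncoupled platelets on pyruvate and malate. Those are your conditions, whichever electrode records them, and your last slope could understate electron transfer capacity.

You can still use the compound in coupled platelets. ADP-stimulated respiration on pyruvate and malate is comparable whether or not octanoylcarnitine was given early.

Give each vessel its own job. In the first, follow your plan through the CCCP titration, then supply 10 mM glutamate and 10 mM succinate in place of the octanoylcarnitine. Convert that slope to oxygen flux and label it as capacity on the four substrates present.

Keep CCCP out of the second vessel. Inject 1 mM ADP, 0.1 mM malate, 0.5 mM octanoylcarnitine and 10 µM cytochrome c in turn, and take fatty acid oxidation as the final rate less the rate on low malate.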